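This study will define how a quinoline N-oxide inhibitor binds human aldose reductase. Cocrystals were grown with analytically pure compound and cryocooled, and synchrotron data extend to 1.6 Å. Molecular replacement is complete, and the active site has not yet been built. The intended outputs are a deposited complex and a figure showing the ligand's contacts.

A model built straight from the synthetic drawing could show the wrong isomer with convincing geometry. The oxygen can migrate to a ring carbon, probably through irradiation, although the evidence is limited. We will therefore calculate a difference map with the site empty of ligand and water, orient the ring, and assign the oxygen from density. If it may lie on carbon, we will refine the N-oxide and 2-quinolone alike under separate restraints and compare local residuals. We will deposit the observed species, or the supplied compound with a caveat if they are indistinguishable.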